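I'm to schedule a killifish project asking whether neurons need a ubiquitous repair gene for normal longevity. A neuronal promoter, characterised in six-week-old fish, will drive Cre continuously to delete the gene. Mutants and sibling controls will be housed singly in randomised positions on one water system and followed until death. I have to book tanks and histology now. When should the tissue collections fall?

Tank effects are the usual worry, but randomised positions on shared water take care of that.

The weaker point is that one regulatory element defines the altered cells for life, on the strength of a survey at one age. Such surveys miss populations that share the marker, and the intended cells then inherit their effects. A fly driver regarded as brain-specific, for example, can produce an apparent sleep rebound that probably originates in the nerve cord, where it is also active.

Here the overlooked cells would be any that begin making Cre after six weeks. Deletion is permanent, so even brief activity would count. If those cells affect survival, I could blame neurons for deaths they didn't cause, and an early collection alone would never tell me.

Worms give me a concrete reason to check. In *C. elegans*, neuronal *rab-3* transgenes can express in the gut from about adult day 5 and allow RNAi there, leaving lifespan effects ambiguous between the two. I don't know that this fish promoter drifts, or where to. I'll book separate cohorts for six weeks, midlife and old age, and map deletion across organs, including intestine, with a neuronal counterstain. I'll call the survival effect neuronal only if deletion remains confined in the oldest fish.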